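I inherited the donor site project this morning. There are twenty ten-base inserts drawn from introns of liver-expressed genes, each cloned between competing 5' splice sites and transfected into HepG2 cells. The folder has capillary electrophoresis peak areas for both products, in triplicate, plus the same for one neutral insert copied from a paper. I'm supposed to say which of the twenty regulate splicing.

Each pair of peaks comes from the spliceosome choosing between two sites with some sequence lying between them, and that is just as true of the control. Its designers may only have excluded exonic enhancers and silencers. With hundreds of short intronic motifs around, it could easily contain one, most likely suppressing the intron-proximal site. Simple subtraction would then erase my real suppressors and turn inert inserts into apparent enhancers.

So I need a better baseline before I can make a list. I'll scan that insert and any new controls, across their cloning junctions, for both exonic classes and conserved intronic elements. I must use every family member, since a representative can miss a match. Failing a catalog, I can count five- to seven-base words in mammalian alignments of the 400 intronic bases flanking each side of internal exons, keeping those more conserved than equally long words (chi-squared, Bonferroni-corrected p below 0.001).

A clean scan won't settle it, because some sequences act without a known motif. The real work is cloning eight unrelated ten-base controls and transfecting them in triplicate alongside the existing constructs.

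I'll convert peaks to distal / (distal + proximal) and look at the controls first. To be reclassified, one needs both a motif and the predicted shift, and I'll document that. Odd ones I can't explain remain visible.

Candidates then get a t test against the remaining controls' average at p below 0.01. My yardstick for size is how much different controls disagree, since triplicates only tell me about precision. I'll rerun everything against the most suppressive remaining control and mark which calls hold.

For now, anything equal to the old insert is unresolved, and may be a suppressor if that insert proves to be one. The expected direction comes from thin evidence, largely on tandem motifs, so I'll let my HepG2 panel show the actual bias. Native gene function is a separate question.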